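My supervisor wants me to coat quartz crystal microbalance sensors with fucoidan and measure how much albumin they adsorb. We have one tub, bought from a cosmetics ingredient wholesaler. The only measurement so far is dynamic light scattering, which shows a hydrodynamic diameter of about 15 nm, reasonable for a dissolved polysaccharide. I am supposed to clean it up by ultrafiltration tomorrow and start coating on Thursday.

That diameter only tells me that something scatters light. Traces of large material could produce it in a tub containing no fucoidan, and ultrafiltration would then be wasted. I will first send out powder as received for sugar analysis after hydrolysis and for sulfur analysis, and check for the infrared sulfate band at 1210–1260 cm⁻¹. Ordinary carbohydrate bands will not count. I need substantial fucose per gram and agreement on sulfate, and I will replace the tub if either is missing. Until then, I cannot call any coating fucoidan.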